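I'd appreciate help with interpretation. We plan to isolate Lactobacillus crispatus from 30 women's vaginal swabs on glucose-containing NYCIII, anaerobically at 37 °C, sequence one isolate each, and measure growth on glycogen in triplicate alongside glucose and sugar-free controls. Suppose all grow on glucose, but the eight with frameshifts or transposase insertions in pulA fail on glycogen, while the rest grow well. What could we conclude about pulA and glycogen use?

If blaming pulA proved wrong despite good controls, the likeliest hidden step would be treating natural isolates as though they differed at only one gene. The eight might share a lineage that also lacks a sugar transporter, which growth on glucose would not reveal. However, frameshifts and transposase insertions are distinct mutational events, and a second defect would have to accompany all eight while sparing the other 22. That is unlikely, particularly since pulA encodes a surface enzyme suited to breaking down glycogen. The genomes can show whether the disruptions arose in separate lineages. An insertion might also silence a neighbouring gene, but that explains the frameshifts less readily.

The medium offers another possible route to error. NYCIII contains serum, whose amylase could digest glycogen without affecting the sugar-free control. Yet that would tend to rescue the mutants, as would free sugar contaminating the glycogen. Their failure to grow shows that neither contribution is large enough to matter here.

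The result would therefore be strong genetic evidence that intact pulA is needed for L. crispatus to grow on glycogen under these conditions, with no effective substitute in the eight disrupted isolates. Their growth on glucose excludes a general growth defect. Complementation or a targeted knockout would provide formal proof of causation. The conclusion applies to the isolates in culture, since one colony need not represent a woman's whole population, and mutants in the vagina could still use sugars released by host or neighbouring enzymes.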